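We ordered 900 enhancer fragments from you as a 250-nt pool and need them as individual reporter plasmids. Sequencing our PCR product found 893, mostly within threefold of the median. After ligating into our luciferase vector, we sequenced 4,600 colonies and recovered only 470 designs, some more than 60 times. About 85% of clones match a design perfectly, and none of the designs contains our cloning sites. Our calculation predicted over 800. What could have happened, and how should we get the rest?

Most likely the pool became skewed during cloning. Ligation, transformation and plating can reshape even a balanced pool of equal-length inserts, so a prediction from the PCR product is a best case. Your 15% of imperfect clones can't explain the gap.

The counts don't reveal which step was responsible, so I'd check these:

1. A few transformants multiplied before picking, through long recovery, liquid growth or retransformation of pooled plasmid. Check whether your imperfect clones repeatedly carry the same mutation in the same design, which marks them as siblings. The fix is a more efficient transformation, plated directly.
2. Inserts were purified or ligated unequally. Compare missing and recovered designs by GC content. If they differ, skip any further amplification and dissolve gel slices at room temperature, which protects AT-rich fragments.
3. Some inserts impair growth. Suspect this if the missing designs share repeats or motifs, or colony sizes varied widely. Use a stable strain at 30°C and pick small colonies too.

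Stop picking from these plates, since depleted designs will rarely appear. I'd reorder the missing 430 as their own pool, which roughly halves the picking compared with recloning all 900. Either way, ligate fresh insert at 3:1 into 100 to 200 ng of vector, clean up, electroporate, and plate within an hour. Aim for at least 50,000 primary colonies.

Skew can recur, so sequence a scraped duplicate plate before picking. Forecast recovery after N picks by summing 1 − (1 − u·p·q)^N over the missing designs, where p is each design's frequency on that plate (zero if undetected), q the perfect fraction (about 0.85) and u the fraction of picks giving a pure, readable clone. Pick in batches, stop when a new design costs more than remaking it, and buy the last few dozen as individual fragments.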